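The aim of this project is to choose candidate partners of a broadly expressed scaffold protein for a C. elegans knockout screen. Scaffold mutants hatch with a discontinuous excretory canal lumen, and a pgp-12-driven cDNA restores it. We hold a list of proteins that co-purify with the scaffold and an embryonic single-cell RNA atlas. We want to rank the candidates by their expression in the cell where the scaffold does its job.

Ranking will wait until that cell is confirmed. The pgp-12 and glt-3 promoters also drive reporters elsewhere in embryos, so our rescue leaves the site open. Filtering on excretory expression now could discard the real partners. Because the likelihood of misleading rescue is unknown, we will test our construct directly.

We will first image its promoter fragment's reporter in whole embryos throughout lumen formation, matching copy number. We will then repeat the rescue with the cleaner 785 bp T28H11.8 promoter and use it to express ZIF-1 in animals whose endogenous scaffold carries ZF1. Loss of scaffold must be confined to the excretory cell.

Driver-only and tag-only, no-driver strains must hatch with normal canals. The latter control matters because native ZIF-1 clears tagged proteins from early somatic cells. An early requirement will prompt a move to zif-1(gk117).

If rescue succeeds or depletion reproduces the defect, we will rank by excretory expression. If neither happens, we will retain candidates from all tissues, since this driver is detected only from threefold onward and may miss lumen initiation.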